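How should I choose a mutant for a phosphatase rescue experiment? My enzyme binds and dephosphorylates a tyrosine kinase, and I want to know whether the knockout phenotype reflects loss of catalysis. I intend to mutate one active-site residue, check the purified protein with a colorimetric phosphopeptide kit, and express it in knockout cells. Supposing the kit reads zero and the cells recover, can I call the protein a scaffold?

You first need to show that the mutant leaves your kinase phosphorylated. A zero on a peptide can hide activity on a protein: Php1 H64A fails on artificial substrates but dephosphorylates its partner in vitro. Such activity could explain a rescue.

Treat the phosphorylated kinase with several mutants separately, using conditions where wild type strips it. Immunoblot, normalize phosphotyrosine to total kinase, and compare with a no-enzyme sample. Discard every mutant that lowers the signal, and do your rescue with one that preserves it, alongside wild type.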